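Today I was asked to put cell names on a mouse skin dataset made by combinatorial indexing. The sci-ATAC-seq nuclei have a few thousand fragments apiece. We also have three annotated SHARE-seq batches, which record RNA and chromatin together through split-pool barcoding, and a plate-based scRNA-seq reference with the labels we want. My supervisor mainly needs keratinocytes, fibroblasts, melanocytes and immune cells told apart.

What does the barcoding change? SHARE-seq still provides paired cells to bridge the assays, and a few thousand fragments still leave most peaks empty. Although I could feed peaks straight in, their enhancer detail may be too thinly sampled to help. My main decision is therefore to pool both chromatin datasets into gene activity, using gene bodies extended 2 kb upstream and one normalization.

The rest takes two partial least squares fits. I will code the reference labels as ±1 in Y and fit Y ≈ X_ref B on normalized RNA, beginning with one component per type and cross-validating. Applying B to the SHARE-seq RNA and rescaling gives continuous scores S. Then I fit S ≈ ZC, where Z is SHARE-seq gene activity, apply C to the sci-ATAC-seq gene activity, rescale and take the top label.

I am extrapolating from slim evidence on another platform. Before reporting names, I will have each SHARE-seq batch serve as the bridge for the other two, once with genes and once with peaks, and compare mean per-type error.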